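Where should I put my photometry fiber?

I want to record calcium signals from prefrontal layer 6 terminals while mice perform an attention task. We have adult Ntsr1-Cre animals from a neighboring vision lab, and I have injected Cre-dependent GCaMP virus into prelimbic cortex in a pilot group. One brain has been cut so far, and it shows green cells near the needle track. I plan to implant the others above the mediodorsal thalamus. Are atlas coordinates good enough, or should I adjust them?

Best answer: Find the axons before implanting anything. A fiber cannot tell you which cells express your sensor, and this line's behavior in visual cortex does not guarantee its behavior in prelimbic cortex.

Ask your neighbors which founder they keep. Prefrontal injections in GN220 can label relatively few layer 5a neurons, with dense nucleus accumbens axons and no layer 6 labeling. A line listed as GN209 yields mainly layer 6 neurons projecting to mediodorsal thalamus, with some layer 5 cells. Reports are mixed and the founder explanation is untested, so let your own histology decide.

Stain your pilot sections with anti-GFP, which recognizes GCaMP and reveals thin axons. Counterstain neighboring sections for calbindin (layer 2/3), Ctip2 (layers 5b and 6), and FoxP2 (layer 6). Count green cells per layer, then image accumbens as well as thalamus. With very few cells, an empty thalamus is inconclusive.

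If you see layer 6 cells and thalamic terminals, implant over those terminals. If you see the layer 5a pattern, consider FoxP2-Cre and validate it the same way.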